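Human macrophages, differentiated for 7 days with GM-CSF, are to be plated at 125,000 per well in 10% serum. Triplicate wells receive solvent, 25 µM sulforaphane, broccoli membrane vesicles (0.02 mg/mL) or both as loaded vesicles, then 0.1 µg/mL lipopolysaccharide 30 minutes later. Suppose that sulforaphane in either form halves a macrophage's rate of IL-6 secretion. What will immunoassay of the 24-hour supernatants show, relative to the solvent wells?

I first need to know whether a 24-hour supernatant faithfully records secretion rate. The usual LPS assay was worked out on monocytes and macrophages, and it relies on cells that respond strongly, stay similar in number and release a cytokine that accumulates. GM-CSF macrophages fit well, since they barely divide and make abundant IL-6. That IL-6 is fairly stable in serum-containing medium, and uptake should be small beside production, so halving the rate should roughly halve the total.

Could the treatments reduce the number of living cells? Sulforaphane is an electrophile, and 25 µM can harm proliferating leukaemic lines. These cells, however, are mature, have substantial antioxidant defences and are sitting in 10% serum. Much of the IL-6 is also released in the first 12 hours or so. To mimic a halving, about half the cells would have to die early, whereas even a 10–20% immediate loss would only move the result from 50% to 40–45% of control. I doubt that 20 µg/mL of plant membrane would add much toxicity.

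The vesicles are the less standard material, and I am relying on them not to change the stimulus much. They could carry endotoxin or bind some LPS. But 100 ng/mL is near saturation for these cells in serum, so a little extra would hardly register, and most would have to be sequestered to weaken the response. The vesicle-only wells will reveal any substantial effect of their own.

I therefore expect both free sulforaphane and loaded vesicles to give about half the IL-6 of the LPS-stimulated solvent wells. Empty vesicles should be near the solvent value unless they have independent activity, which the supposition doesn't specify. I would dilute the supernatants into the standard curve's range and confirm viability on the remaining cells, expecting the fall to reflect reduced secretion per cell.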